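Tau-C6g staining does not establish Tau cleavage at D13

Tau-C6g, an antibody against human Tau cleaved at D13, stains paraffin brain sections from wild-type mice as well as from mice expressing human Tau, although mouse Tau reportedly lacks the epitope. Reading this staining as cleavage, as is usual with a cleavage-site antibody, risks reporting a fragment that is not there.

The likely explanation is that the antibody binds something else in sections, although background from the detection reagents is not excluded. By default, do not score staining as cleavage unless epitope-free tissue is blank and preadsorption with Caspase-6-digested recombinant Tau removes the signal.

Wild-type staining occurs at 1:100 after pH 9 retrieval for 20 minutes at 97 °C. Require the same controls under other conditions and in other tissues. In human Alzheimer sections, some staining survives preadsorption, although part of the signal there may be genuine. The problem does not extend to all cleaved-Tau antibodies: at least one against the D421 cut stains mice expressing both human Tau and human Caspase-6 and leaves control mice blank.

On a denaturing blot, Tau-C6g detects Caspase-6-digested recombinant Tau, but its ability to detect D13 cleavage in brain is unproven. To try it, run 20 µg of lysate beside a standard made by digesting 189 ng of recombinant human Tau with 330 ng of active Caspase-6 for 1 or 4 hours at 37 °C. Include wild-type mouse lysate and undigested Tau as negative controls. Tau-C6g gives no matching band in at least some transgenic lines whose sections stain.

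A missing band is inconclusive. Human brain Tau digested with Caspase-6 for 4 hours loses its residue 9–18 epitope, apparently without gaining a Tau-C6g band. Masking by post-translational modifications is an unproven possibility; there may instead be too little Tau cut exactly at D13.

Before relying on the stain, run wild-type mouse brain, test tissue and a positive control together, staining adjacent sections with and without Tau-C6g. First correct any background in the sections without primary antibody. If wild-type brain still stains with Tau-C6g, do not use the stain to score cleavage. If it is blank and the test tissue stains, use the stain only if preadsorption with digested Tau removes the signal and preadsorption with undigested Tau does not.

If the stain fails any of these controls and the blot is negative, report D13 cleavage as undetermined, and use another method if your conclusion depends on it.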